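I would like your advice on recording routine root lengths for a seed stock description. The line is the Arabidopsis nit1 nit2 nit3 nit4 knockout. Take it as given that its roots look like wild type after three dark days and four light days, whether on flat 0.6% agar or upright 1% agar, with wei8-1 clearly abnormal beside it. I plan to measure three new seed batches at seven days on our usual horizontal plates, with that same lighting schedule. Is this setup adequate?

Yes, your horizontal plates will do. They understate a phenotype when a line behaves like wei8-1, a mild auxin biosynthesis mutant. After a move from darkness to light, that mutant has shorter roots on horizontal plates, but on firmer vertical ones it has strongly impaired gravitropism and degenerating meristems. This is why an uncharacterized line with a suspected weak defect belongs on vertical plates.

On your premise, the knockout resembles wild type in both setups, with a working positive control. The flat plates are therefore hiding no root defect that standing them up would reveal.

Prepare your usual medium, for example 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 6 g/L agar at pH 6.0. Surface-sterilize the seeds and stratify them for three days at 4 °C. Sow each batch beside wild type of similar seed age, using several plates so that no batch depends on a single dish. Give two hours of light at room temperature to start germination. Lay the plates flat in darkness at 22 °C for three days, then move them to continuous light for four.

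On day seven, gently lift the seedlings, lay them out on a fresh agar surface and photograph them with a ruler. Trace each primary root from its junction with the hypocotyl to its tip. Record ungerminated seeds separately so that poor germination is not mistaken for slow growth. Report the mean, spread and number of roots for each batch and its wild type, together with the medium, orientation and lighting.

Keep the description to root length under those conditions, since normal roots do not establish that auxin production is entirely unchanged. Go ahead and measure all three batches on horizontal plates as planned.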